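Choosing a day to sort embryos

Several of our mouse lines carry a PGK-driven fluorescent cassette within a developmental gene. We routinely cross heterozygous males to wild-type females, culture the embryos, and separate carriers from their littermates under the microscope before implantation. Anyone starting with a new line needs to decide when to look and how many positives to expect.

Using one sorting day for every PGK line can misclassify half the embryos, because visibility can follow the host gene.

1. Predict onset from each host's strong zygotic transcription, because loci differ. Expect roughly eight cells for Pou5f1 and blastocysts for Sox2.
2. Multiply transmission by the detectable fraction of carriers, since carriers can be dark. Expect almost no positives before onset and about half afterwards.
3. Track and genotype individual embryos alongside noncarriers before fixing the day, because this rule rests on only two loci and clean separation can lag behind onset.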